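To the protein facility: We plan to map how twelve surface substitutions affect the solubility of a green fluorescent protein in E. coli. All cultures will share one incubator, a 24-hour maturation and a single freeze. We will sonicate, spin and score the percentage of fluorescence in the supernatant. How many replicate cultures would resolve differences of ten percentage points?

Thanks for the details. Uneven expression is the usual worry, but your percentages already allow for how much protein each culture makes.

Before counting replicates, consider that your preparation acts on the very partition you want to measure. When handling transfers material from a hidden pool into the measured one, the total overstates what was there originally. Metabolite analysts meet this when a capping reagent pulls cysteine out of a reversible complex, so that sequestered cysteine is reported as free.

Your hidden pool would be aggregates. Fluorescent proteins can stay bright while aggregated, and sonication can shift them into the supernatant, probably as fragments too small to pellet. Harmful substitutions could then look neutral, however many cultures you grew.

Experience differs between labs, so start with a pilot. Split a few variants and soluble mEGFP between sonication and mild detergent. For the latter, add 4 mL of B-PER per gram of wet cells, rock for 15 minutes at room temperature without sonicating, and spin above 20,000 × g for 10 minutes. Resuspend the pellet to the supernatant's volume and calculate the supernatant's share of the background-subtracted fluorescence. If mEGFP extracts fully both ways but a variant needs sonication, suspect aggregation. Then calculate your replicate number from the scatter between independent cultures extracted with detergent.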